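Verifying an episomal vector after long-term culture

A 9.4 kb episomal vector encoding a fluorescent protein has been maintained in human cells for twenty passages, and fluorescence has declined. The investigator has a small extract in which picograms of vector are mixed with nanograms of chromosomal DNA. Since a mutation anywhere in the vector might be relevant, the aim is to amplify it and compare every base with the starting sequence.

Back-to-back primers would copy the vector but substitute their own sequence for about 50 bases. Complete coverage comes from two non-overlapping, inward-facing primers whose 5′ ends lie about 130 bp apart in unique sequence. With PrimeSTAR GXL, their short amplicon does not suppress amplification around the circle, which is only slightly less efficient than with outward primers. The long product, here about 9.53 kb, carries each primer site twice, once as oligo and once internally.

A 10 µL reaction contains GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and at most a few nanograms of DNA. Denature at 98°C for 30 seconds, then cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Recover the larger band from 0.7% agarose, sequence it and assemble de novo. Trim the terminal primers and merge the repeated ends. Determine each primer site from reads continuing past that primer's 5′ end. Mismatch detection at these sites is inferred from geometry, and the short product could introduce primer sequence, so mixed calls need independent confirmation.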